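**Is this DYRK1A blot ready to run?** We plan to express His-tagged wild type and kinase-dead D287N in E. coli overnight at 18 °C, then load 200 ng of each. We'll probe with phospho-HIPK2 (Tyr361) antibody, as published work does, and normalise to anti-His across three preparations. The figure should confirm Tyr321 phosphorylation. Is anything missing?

**Best answer:** Your claim concerns one residue, but your control switches off the whole enzyme. When every self-added phosphate disappears together, an antibody binding any of them looks specific. D287N could therefore be blank in all three preparations while you credit Tyr321 with signal from elsewhere.

This antibody does in fact detect bacterially expressed DYRK1A-Y321F, probably through other autophosphorylated tyrosines, despite the similar epitope and published use. Your two lanes can support tyrosine autophosphorylation, but cannot locate it.

Add Y321F, expressed under the same conditions, and try candidate antibodies beside a general phosphotyrosine antibody. Accept a candidate only if it loses the Y321F band while that mutant still autophosphorylates elsewhere. If you keep the two-lane design, name the antibody, state that the blot doesn't identify the residue, and cite the independent mapping of Tyr321 separately.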